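At 35°C, a yeast mutant with an unstable DNA ligase runs short of the enzyme. Deleting another gene can seem to rescue it when the ligase has actually become stable again, possibly through a mutation favoured during growth. Independently built strains face the same pressure and can mislead together.

Deletion libraries pose a related problem. A stock that has been regrown many times can withstand a night of drug treatment that kills a new knockout, probably because compensated cells have displaced the sick ones. In each case, what gets tested may be the winner of an unintended competition.

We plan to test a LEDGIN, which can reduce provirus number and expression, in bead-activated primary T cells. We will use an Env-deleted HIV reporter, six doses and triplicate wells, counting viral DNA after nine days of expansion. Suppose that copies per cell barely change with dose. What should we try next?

The count follows many divisions in a mixed population. Whenever some members bear a cost and others avoid it, their proportions drift, and repetition reproduces the drift. Viral expression is the apparent cost here, and silenced cells stand where the compensated yeast stood, although they need no mutation. Controls lose proviruses while treated cultures hold on to theirs, so an effective inhibitor could be discarded. More donors would not remove this bias.

Go to younger cultures. Expressing T cells appear to be outgrown even with single-round reporters, so the wait that clears unintegrated DNA can also erase the dose-response. Harvest around day 3 and use nested Alu-LTR qPCR to count only integrated copies, normalized to a single-copy gene. Assay the same cultures around day 7. If selection is responsible, inhibition should be clearer early, and the late-to-early ratio should climb with dose.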